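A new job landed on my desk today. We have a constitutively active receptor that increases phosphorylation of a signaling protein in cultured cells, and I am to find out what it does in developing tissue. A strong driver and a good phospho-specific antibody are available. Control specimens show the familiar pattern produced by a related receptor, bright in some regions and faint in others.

My first instinct is to expect more staining, but the cultured cells had almost nothing to lose. This tissue does. I need two predictions, because observed signal equals remaining endogenous signal plus direct transgene output.

For the endogenous term, I will list the partners both receptors use. If one is scarce, my abundant receptor could monopolize it. For the direct term, I will ask whether a preferred substrate keeps the kinase occupied. If both apply, staining should fall below normal.

I will map the driver, inspect bright regions for loss and faint ones for gain, and use tissue outside the domain to verify the stain. Knocking down the resident receptor will show me what loss looks like.

The key experiment is adding more shared partner, with and without the transgene. Recovery, possibly with overshoot, would support titration without proving it, since the partner might simply boost my receptor. Finally, I must examine loss-of-function mutants before claiming that this receptor normally restrains the other pathway.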